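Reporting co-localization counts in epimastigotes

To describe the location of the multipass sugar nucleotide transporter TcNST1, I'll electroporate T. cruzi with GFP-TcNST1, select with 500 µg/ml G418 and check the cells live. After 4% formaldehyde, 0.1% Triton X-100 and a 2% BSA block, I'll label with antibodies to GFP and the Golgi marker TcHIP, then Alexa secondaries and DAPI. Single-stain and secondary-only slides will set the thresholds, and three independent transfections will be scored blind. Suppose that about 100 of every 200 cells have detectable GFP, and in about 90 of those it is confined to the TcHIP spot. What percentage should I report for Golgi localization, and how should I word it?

I first wonder whether GFP could choose the destination. On its own it spreads through the cytoplasm and nucleus and has no Golgi signal, so it would hardly produce a spot matching TcHIP in nine cells out of ten. A tag that disrupted folding would more likely strand this protein in the ER.

Could processing create the spot? Triton can extract membrane proteins and erase faint staining, but 0.1% after 4% formaldehyde is mild, and the live check would reveal a major redistribution. The single-stain slides address bleed-through, while the secondary-only slides address background.

Then I consider G418, which selects for resistance without guaranteeing visible GFP. Mixed expression is ordinary in selected T. cruzi populations. The negative half would matter if it concealed a different location, but I have no reason to expect that, since overexpression is the usual cause of spillover. Those cells cannot be scored for location and belong outside the denominator.

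I would report about 90%, worded as: "GFP-TcNST1 was confined to the TcHIP-positive Golgi region in about 90% of epimastigotes with detectable GFP, which made up about 50% of cells examined in three independent transfections." I would add the counts for each transfection.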